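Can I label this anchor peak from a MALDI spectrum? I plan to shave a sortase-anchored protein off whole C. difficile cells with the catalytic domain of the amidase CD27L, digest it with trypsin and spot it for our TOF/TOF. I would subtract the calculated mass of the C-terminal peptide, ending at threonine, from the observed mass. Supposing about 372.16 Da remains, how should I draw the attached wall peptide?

That remainder fits two orders of Ala, Glu and meso-diaminopimelate, so use your TOF/TOF mode. Despite the amidase annotation, this digest yields stems lacking L-Ala, the main one starting at D-Glu and ending in alanine. That is established for one overexpressed, tagged protein in one strain, so check yours, and search for trimmed stems too.

Using ions the protein's residues cannot explain, draw Glu first if Glu leaves (129.043 Da) with Ala retained, alongside an 89.05 Da loss. Draw L-Ala first only if you see losses of 71.037 or 200.080 Da instead. With missing or conflicting fragments, label the composition alone.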